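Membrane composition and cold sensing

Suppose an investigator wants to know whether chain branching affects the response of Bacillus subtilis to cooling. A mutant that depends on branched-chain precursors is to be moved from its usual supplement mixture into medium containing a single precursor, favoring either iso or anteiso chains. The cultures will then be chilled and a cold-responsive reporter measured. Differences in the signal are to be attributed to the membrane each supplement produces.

This comparison requires cultures that have finished changing before they are cooled. Dilution gives the inherited fraction after n passages at 1:20 as (1/20)^n, or 0.25% after two. The formula takes no account of new synthesis or of how well the cells grow.

A related system shows why that matters. When B. subtilis lacking fatty acid breakdown is treated with cerulenin in heavy-water minimal medium, supplied chains replace its own, but clearance and adaptation reportedly occupy five to eight passages. Precursor feeding may be faster or slower, so its endpoint must be found directly.

Define an acceptable fatty acid profile for each supplement. Obtain GC/MS profiles of the starter and every passage, always transferring at the same density, and record the time needed to regain it. Include a culture without precursor to check that growth depends on the supplement. Omit cerulenin, since these cells must elongate the precursors themselves.

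Continue each line until its profile is acceptable and its regrowth time is reproducible, and apply the cold shift at that passage.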